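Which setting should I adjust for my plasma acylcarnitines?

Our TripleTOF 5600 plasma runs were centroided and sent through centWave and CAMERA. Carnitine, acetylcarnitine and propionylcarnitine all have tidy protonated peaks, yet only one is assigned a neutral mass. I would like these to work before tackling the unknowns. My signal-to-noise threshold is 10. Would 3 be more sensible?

Best answer: Lowering `snthresh` is the usual first move, but it cannot rescue traces already discarded. Earlier in centWave, the default `prefilter = c(3, 100)` can delete weak adducts and fragments, leaving CAMERA with solitary protonated ions that yield no mass.

Rerun using `prefilter = c(0, 0)` and keep peak-shape grouping lenient, since real adducts may correlate imperfectly. Check whether each carnitine's companions in the raw spectra now share its group. This has not been widely verified across instruments, so keep your original output for comparison.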